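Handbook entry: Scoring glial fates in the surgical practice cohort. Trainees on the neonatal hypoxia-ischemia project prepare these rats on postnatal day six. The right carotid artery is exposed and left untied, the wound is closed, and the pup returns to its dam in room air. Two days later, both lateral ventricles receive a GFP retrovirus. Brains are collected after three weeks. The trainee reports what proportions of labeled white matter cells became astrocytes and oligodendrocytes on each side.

1. Check the surgical record. When virus is given soon after ligation and hypoxia, expect fewer labeled cells on the injured side, probably because the insult kills the dividing progenitors that the virus infects. These pups had an open artery and breathed room air, so that loss does not arise and routine scoring applies.

2. Cut the same number of sections from each hemisphere at matched levels. Both sides began with comparable pools of infectable cells, so neither needs extra tissue or a separate yield pilot.

3. Stain for GFP together with GFAP and GST-pi. These markers identify labeled astrocytes and oligodendrocytes, respectively.

4. Score coded slides, and give faint or double-negative cells their own category. They may be immature, and forcing them into a lineage would distort the proportions.

5. Divide each category by that hemisphere's labeled total, and record the counts alongside. With comparable starting populations, the percentages can be compared directly.

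6. Summarize by animal, because sections from one brain are not independent. If a brain looks lopsided, inspect its needle tracks for a missed ventricle.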